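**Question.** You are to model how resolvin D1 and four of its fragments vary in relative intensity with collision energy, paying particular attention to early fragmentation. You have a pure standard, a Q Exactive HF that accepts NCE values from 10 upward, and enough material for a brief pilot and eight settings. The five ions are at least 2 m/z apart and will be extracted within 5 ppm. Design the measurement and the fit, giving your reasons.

**Model answer.** Confusing one of the five ions with another is no danger, since their spacing vastly exceeds the extraction tolerance.

The difficulty is that the region of interest borders an instrument's limit. The range that a machine accepts can be wider than the range over which its results change. Measurements in the unresponsive margin are effectively replicates, and counting them as distinct levels overstates how well a model is constrained.

A tempting design here is 10, 11, 12, 14, 16, 18, 25 and 40. Yet lipid mediator breakdown curves on the HF are often flat below about NCE 18, conceivably because the applied energy bottoms out. Those eight settings could amount to only three distinct conditions, when a four-parameter curve needs more than four. The early rise would be largely unsampled, and its fitted shape would be arbitrary.

The pilot should therefore compare replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, nothing should be spent between them. If they differ, lower points are needed, and if 20 also agrees, the edge lies higher. For an edge near 18, acquire 10, 18, 20, 22, 24, 27, 32 and 40, which concentrates effort where change begins.

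Express each ion as a fraction of its scan's summed intensity, and fit it separately with a shifted, scaled log-normal, omitting the point at 10. Check for systematic residuals at either end, and report the curves only above the edge.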